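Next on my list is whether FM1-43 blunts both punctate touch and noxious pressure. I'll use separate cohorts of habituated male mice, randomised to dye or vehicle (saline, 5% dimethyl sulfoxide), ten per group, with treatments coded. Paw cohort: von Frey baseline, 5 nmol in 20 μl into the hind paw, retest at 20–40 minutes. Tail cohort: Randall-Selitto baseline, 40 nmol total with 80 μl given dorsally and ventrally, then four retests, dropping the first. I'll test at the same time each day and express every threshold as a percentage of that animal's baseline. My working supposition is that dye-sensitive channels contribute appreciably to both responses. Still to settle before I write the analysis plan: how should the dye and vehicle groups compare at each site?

I'll start with whether enough dye reaches the endings. In the paw, 5 nmol in 20 µl is 250 µM. In the tail, 40 nmol is 500 µM if 80 µl is the total, or 250 µM if that volume goes on each side. FM1-43 blocks mechanically activated currents in sensory neurons at roughly a few micromolar to 15 µM, so I have a margin of some twentyfold to a hundredfold. Dilution and membrane binding will use part of that, but even a tenfold fall leaves a useful concentration near the injection.

Next I wonder whether the block fades before testing. A freely diffusing small molecule could clear substantially in tens of minutes, but this amphipathic cation partitions into membranes, which should create a local reservoir. Some passes through the channels into neurons, though that is unlikely to drain nanomoles. Diffusion over half an hour is only around a millimetre or less, so the 20–40 minute window looks reasonable provided I stimulate within the injected area. I would keep the tail retests in a similar window.

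The injections and repeated squeezing could also change sensitivity, especially in the tight tissue of the tail. Both groups receive the same volume, solvent and testing, however, so this could move the vehicle values below 100% without erasing the treatment difference. Dropping the first retest does no harm when applied to everyone.

If dye-sensitive channels contribute appreciably to both responses, I expect higher thresholds with dye at both sites: above baseline for von Frey and Randall-Selitto, with vehicle near or somewhat below 100%. I would compare dye with vehicle separately at each site, averaging the three retained tail readings per mouse and recording any cut-off values. I expect partial blunting, and would not interpret the relative effect sizes as channel contributions, since tissue, dose and stimulus all differ.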